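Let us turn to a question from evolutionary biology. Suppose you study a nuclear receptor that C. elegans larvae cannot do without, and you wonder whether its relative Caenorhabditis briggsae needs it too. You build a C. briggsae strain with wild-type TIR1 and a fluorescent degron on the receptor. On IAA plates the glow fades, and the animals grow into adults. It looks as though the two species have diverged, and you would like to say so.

Repeat the experiment with a second auxin, K-NAA, alongside IAA, each on its own plates at 4 mM. We tend to treat these molecules as interchangeable switches, but with a single target they can give different arrest stages, or arrest with one and adults with the other. Your apparent species difference could come from the bottle you picked.

You may object that you watched the protein disappear. Unfortunately, that does not forecast which auxin will hit development harder. Perhaps a little survives in cells you never examined.

So pair IAA with an equal amount of ethanol, and pair K-NAA with ordinary medium. Expose worms carrying only TIR1 to all four, since you must establish that this species tolerates the dose. Track at least a hundred synchronized animals per group for four days, inspect their gonads, and image several tissues. Consistent arrest with either auxin, given healthy controls, means the receptor is required.

Our knowledge here comes from very few C. elegans proteins, so these plates are your own check that it carries over. If both are negative despite depletion, make a null before claiming divergence.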